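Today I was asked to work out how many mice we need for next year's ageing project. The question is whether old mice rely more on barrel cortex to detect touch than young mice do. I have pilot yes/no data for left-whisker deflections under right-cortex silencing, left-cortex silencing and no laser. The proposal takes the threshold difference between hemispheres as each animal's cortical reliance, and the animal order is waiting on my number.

Before calculating power, I need to know what that difference measures. Silencing the right cortex can favour "no", while silencing the left can favour "yes". I could be sizing the project on an inflated effect, and an age difference in bias would then pass for altered reliance.

Refitting cannot replace the missing condition, which is silencing both sides together. I will request a pilot with right, left, bilateral, off-brain light and no-laser trials, all including blanks, with equal light per site and suppression confirmed by recording.

I will fit P(yes) = 1/(1 + exp(−(b0 + b1 × amplitude))) to each. Threshold, −b0/b1, blends bias with sensitivity, so I will examine the coefficients separately. If the opposing shifts in b0 and false alarms cancel bilaterally, my reliance measure becomes the bilateral drop in b1 from no-laser trials. Its variability across mice goes into the power calculation, and I should expect a small effect needing more animals.

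Labs do not all find this pattern, so I will check cancellation at both ages.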